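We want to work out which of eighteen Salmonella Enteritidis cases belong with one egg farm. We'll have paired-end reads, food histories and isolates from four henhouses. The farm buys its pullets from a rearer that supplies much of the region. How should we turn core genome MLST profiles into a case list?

The shared rearer means that one lineage may occupy several premises. When populations have only recently separated, differences within one can exceed the gap between them, and closeness stops being proof of origin. A patient infected by another farm's eggs could therefore be charged to yours. Allele cutoffs and UPGMA can admit outsiders this way in Listeria, even where neighbor joining separates them. For your Salmonella it is a suspicion to test.

Sequence many henhouse isolates, matching isolates from unconnected farms, and an outgroup, and see whether distances within and between farms overlap. Build a rooted neighbor-joining tree from combined assembly-based and assembly-free calls. The other farms should fall outside the clade containing your henhouses and linked patients. List cases by that clade, even where a tiny distance seems decisive, then confirm with whole-genome MLST or SNPs and the food histories.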